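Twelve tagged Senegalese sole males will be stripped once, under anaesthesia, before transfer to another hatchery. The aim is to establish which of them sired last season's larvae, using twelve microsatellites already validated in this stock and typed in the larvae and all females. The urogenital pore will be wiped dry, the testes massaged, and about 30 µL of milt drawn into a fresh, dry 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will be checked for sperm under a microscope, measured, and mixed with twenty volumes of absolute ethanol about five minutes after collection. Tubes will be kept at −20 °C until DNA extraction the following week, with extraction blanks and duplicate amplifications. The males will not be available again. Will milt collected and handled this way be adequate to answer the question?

Thirty microlitres sounds little, and sole are poor milt producers, but genotyping needs only nanograms of DNA. Even a thin sample of ten million sperm per millilitre would supply 300,000 cells. At somewhat under a picogram each, that is roughly 200 nanograms, enough for twelve loci in duplicate. Each sperm carries only one allele per locus, but so many together will show both of a male's alleles, just as body tissue would.

Urine is hard to exclude when stripping this species, and it can activate sperm and exhaust their motility well within five minutes. That would matter greatly for fertilisation or cryopreservation. Here I need only short stretches of DNA, which remain intact in sperm that have stopped swimming. Any cells carried in the urine come from the same male and have the same genotype. The microscope check also tells me that I have collected sperm and not merely fluid.

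Twenty volumes of absolute ethanol gives a final concentration of about 95%, which stops nuclease activity effectively, and a week at −20 °C is undemanding storage. Sperm chromatin is tightly packed, but routine proteinase digestion generally releases ample DNA from fish milt. Could one male's sample contaminate another's? Fresh syringes and wiped pores make that unlikely, and an appreciable mixture would tend to show extra alleles across twelve loci. The blanks and duplicates cover laboratory contamination and sporadic allele dropout.

The assignment itself is well supported, because the markers are validated in this stock and the maternal genotypes help identify each larva's paternal alleles. Close relatives among the males might leave an occasional ambiguity, but a different tissue would yield the same genotypes and the same ambiguity.

I am confident that this milt will be adequate, and I will collect it as planned. Since the fish are leaving, any male that yields no sperm can have a small fin clip taken while he is still anaesthetised. For those that give a sample with sperm in it, I see no reason to do more.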